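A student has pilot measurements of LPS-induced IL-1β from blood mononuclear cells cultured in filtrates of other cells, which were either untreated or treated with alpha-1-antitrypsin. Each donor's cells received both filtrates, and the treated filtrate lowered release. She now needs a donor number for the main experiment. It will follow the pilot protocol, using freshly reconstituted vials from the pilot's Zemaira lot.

Each reading combines a donor's baseline, a treatment effect and noise. The treatment term tracks the protein's free Cys232 thiol, so it can vanish on switching to a thiol-poor product. Here the lot and handling are unchanged, so the pilot estimate applies.

Subtracting log control release from log treated release cancels each donor's baseline. If these differences have mean d and standard deviation s, their average has standard error s/√n. Requiring 80% power at two-sided 5% significance gives n ≈ (1.96 + 0.84)²s²/d². She should add about two donors for the t distribution and proceed.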